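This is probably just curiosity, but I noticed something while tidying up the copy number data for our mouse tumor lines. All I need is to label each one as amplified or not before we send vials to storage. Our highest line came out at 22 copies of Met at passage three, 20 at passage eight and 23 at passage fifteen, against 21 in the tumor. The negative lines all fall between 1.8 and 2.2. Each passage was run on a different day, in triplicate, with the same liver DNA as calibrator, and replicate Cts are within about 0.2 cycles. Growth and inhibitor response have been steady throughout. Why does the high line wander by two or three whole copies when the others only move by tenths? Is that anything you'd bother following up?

That's ordinary qPCR noise, and I wouldn't follow it up. Label the line amplified and send the vials to storage.

The assay measures cycles, and each cycle is a doubling, so a given Ct error changes the result by a percentage rather than a fixed number of copies. A shift of 0.15 cycles is about 10%, which is 0.2 copies in a two-copy line and about two copies in a 21-copy line. Your negatives vary by 10% either side of two, while the high line varies by only about 7% either side of 21.5, so it is proportionally at least as steady.

The whole gap between 20 and 23 amounts to 0.2 cycles, which matches your replicate spread and is good agreement for separate days. There's also no trend with passage, the values bracket the original tumor, and growth and inhibitor response haven't changed. For the storage record, "Met amplified, about 22 copies, stable through passage fifteen" covers it.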